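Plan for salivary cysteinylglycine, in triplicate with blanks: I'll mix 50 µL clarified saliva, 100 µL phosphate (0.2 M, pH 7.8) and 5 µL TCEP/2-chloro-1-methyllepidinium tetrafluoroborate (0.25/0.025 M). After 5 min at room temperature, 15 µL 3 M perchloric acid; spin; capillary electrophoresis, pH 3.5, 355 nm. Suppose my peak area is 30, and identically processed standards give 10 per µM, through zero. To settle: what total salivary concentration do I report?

A cysteinylglycine molecule arrives free, as a disulfide, or bound to protein through sulfur. On mixing, it meets about 8 mM TCEP and 0.8 mM label, with enough phosphate to keep the pH near neutral or slightly above. TCEP frees its thiol within minutes, and the label, in excess over the likely salivary thiols, promptly traps it as a stable thioether. It is therefore protected from reoxidation, and remains in solution when acid stops enzyme activity and precipitates the protein.

Its amino and carboxyl groups also encounter the label and might conceivably form other adducts. However, carboxylate is a poor nucleophile in water, and the partly protonated amine reacts far more slowly than thiolate. Side reactions would have to consume much of the label or create a comigrating peak absorbing at 355 nm, both unlikely after five minutes at room temperature. Acidification then shuts them down.

The molecule is diluted 3.4-fold, from 50 to 170 µL, but identically processed standards undergo the same dilution, so the slope already includes it. The result is 30 divided by 10, and the value to report is 3.0 µM total salivary cysteinylglycine, with no further dilution correction.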